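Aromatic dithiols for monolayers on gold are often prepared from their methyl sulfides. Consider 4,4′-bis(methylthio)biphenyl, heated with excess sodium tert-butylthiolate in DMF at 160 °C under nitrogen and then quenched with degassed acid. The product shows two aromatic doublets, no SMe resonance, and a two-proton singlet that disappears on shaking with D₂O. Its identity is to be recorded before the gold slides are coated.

Hot thiolate can expel one sulfur and form a dibenzothiophene when the methylthio groups occupy the 2 and 2′ positions of a biaryl, where sulfur can bridge the rings. Here they occupy the 4 and 4′ positions, at opposite ends of the molecule, so that closure is unavailable.

Read the spectrum in the ordinary way. Loss of SMe shows demethylation, and the exchangeable two-proton singlet accounts for both SH groups. Record the product as biphenyl-4,4′-dithiol, protect it from air, and proceed with the coating.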